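Dear colleague,

Sequencing the gene gyrB is meant to tell us which bacteria dominate a food. Yet many species yield mostly reads from a sister gene, parE, and an analyst who tidies those away undercounts precisely those species. An innocent cleanup becomes a bias when it costs some groups more than others.

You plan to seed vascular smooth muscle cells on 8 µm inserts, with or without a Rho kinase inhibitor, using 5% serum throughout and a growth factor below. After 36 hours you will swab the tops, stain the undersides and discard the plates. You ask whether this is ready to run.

Your last step is also a cleanup, and it is harmless only if it spares both groups' results. The plates may hold your version of the parE reads. Since the inhibitor alters the cytoskeleton, treated cells might detach more, making you underestimate their migration.

Carcinoma cells can cross and then drop into the well in assays this long, and I suspect that yours could too. Please keep the plates. Count viable cells in the lower medium, fix the floors with 70% ethanol, and count eight fields in each. Scale floor and underside counts by area before adding them to the floaters. Rely on undersides alone only if the lower wells prove nearly empty in both groups.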